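Whatever a control contributes to the signal can be lost from the measured effect.

In worm feeding experiments, L-glucose is chosen as a blank because the animals can't use it as fuel. It can nevertheless trigger the same response as normal glucose, so comparing the two alone makes glucose seem inactive.

In fungal drug-target work, a gene suppressed in mouse lung stays on in brain, making brain the apparent reference. But growth can suffer there too, probably through excess expression, and a good target looks mediocre. Neither reference is at rest.

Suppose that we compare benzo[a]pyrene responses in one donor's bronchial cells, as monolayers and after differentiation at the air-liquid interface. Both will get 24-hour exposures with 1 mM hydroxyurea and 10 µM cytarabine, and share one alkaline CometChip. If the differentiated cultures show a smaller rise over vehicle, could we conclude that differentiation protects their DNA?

Like the sugar and the brain, our inhibitor-containing vehicle may move with the treatment. A higher floor in differentiated cultures would compress their response and pass for protection.

That floor does rise: for unknown reasons, this recipe damages differentiated controls while monolayers tolerate it. Because adduct detection needs some inhibitor, adjust it before interpreting anything.

1. Titrate inserts downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine, at a fixed ratio, including zero.
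2. Test each level with vehicle and 0.57 µg/cm² apical benzo[a]pyrene.
3. Repeat the experiment with a noncytotoxic pair that gives a clear response and controls no higher than 20–30% tail DNA.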